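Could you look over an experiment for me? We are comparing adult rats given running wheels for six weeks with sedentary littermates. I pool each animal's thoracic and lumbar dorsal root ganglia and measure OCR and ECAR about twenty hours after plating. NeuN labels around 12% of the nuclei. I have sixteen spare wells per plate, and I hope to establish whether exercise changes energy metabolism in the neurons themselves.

Spend those spare wells on measuring the non-neuronal cells. Despite their numbers, they may supply very little of either OCR or ECAR, probably because they are so small. Purifying could therefore cost you large neurons needlessly. This has not been widely tested, so confirm it in both groups.

1. After a 15% bovine serum albumin spin, seed uncoated wells in medium with 10% serum and cytosine arabinoside.

2. Soon afterward, dislodge the neurons from the spare wells with repeated medium washes. Optimize this by staining first.

3. Assay everything together the next day with matching injections. Verify by NeuN and DAPI that washed wells remain well populated with non-neuronal cells.

4. Divide their background-corrected rate by their non-neuronal count, multiply by the mixed wells' non-neuronal count, and divide by the mixed rate. Obtain this share for basal and stimulated OCR and ECAR.

5. Keep your preparation if the share cannot plausibly explain the exercise effect. Otherwise, enrich or report whole-culture findings.

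Run and analyze littermates as pairs, normalize to total nuclei, and check that their neuronal percentages are similar.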